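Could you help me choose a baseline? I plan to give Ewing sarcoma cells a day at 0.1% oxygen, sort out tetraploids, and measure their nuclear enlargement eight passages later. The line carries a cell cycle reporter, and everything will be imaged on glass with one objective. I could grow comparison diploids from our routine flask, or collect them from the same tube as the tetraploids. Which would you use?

Most people would worry about mistaking diploids that are about to divide for tetraploids, but your reporter separates those.

My concern is that one candidate baseline would be judged normal on a single day, just after a severe stress. What an organism has been through can shape it well afterwards. Winter wheat leaves put through an identical freezing test predict plant survival better in late winter than when freshly hardened, possibly because weeks of frost have changed their membranes.

For your same-tube diploids, the relevant past is hypoxia. Wheat can't tell us what that does, but in one Ewing line these cells look normal at first, then develop nuclei resembling the tetraploids' within six to ten passages. Delayed failure of cytokinesis may be responsible. Dividing by them could hide most of your enlargement.

Take the routine flask, since never-hypoxic diploids don't show this shift and sorting won't erase the exposure from the others. Collect both fractions from both cultures and passage them in step. Measure nuclei after sorting, midway and at passage eight. At that final passage, confirm every fraction's ploidy, check that the unexposed diploids have held steady, and normalise to their median.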